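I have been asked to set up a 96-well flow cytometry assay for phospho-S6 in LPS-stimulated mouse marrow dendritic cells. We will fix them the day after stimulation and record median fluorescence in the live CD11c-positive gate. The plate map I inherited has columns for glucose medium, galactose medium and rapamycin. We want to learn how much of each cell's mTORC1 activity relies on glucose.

Which column would actually leave my cells short of energy? None would. On galactose they respire enough to keep AMPK quiet and mTORC1 running, so I could get overlapping histograms and wrongly call the signal glucose-independent. Measuring single cells cannot fix that.

I will add columns at 5, 2, 0.5 and 0 mM glucose with no other sugar, and read them between the 10 mM and rapamycin controls. The expected pattern comes from qualitative blots, so I will also blot spare wells for pACC to check that dimmer staining accompanies AMPK activation.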